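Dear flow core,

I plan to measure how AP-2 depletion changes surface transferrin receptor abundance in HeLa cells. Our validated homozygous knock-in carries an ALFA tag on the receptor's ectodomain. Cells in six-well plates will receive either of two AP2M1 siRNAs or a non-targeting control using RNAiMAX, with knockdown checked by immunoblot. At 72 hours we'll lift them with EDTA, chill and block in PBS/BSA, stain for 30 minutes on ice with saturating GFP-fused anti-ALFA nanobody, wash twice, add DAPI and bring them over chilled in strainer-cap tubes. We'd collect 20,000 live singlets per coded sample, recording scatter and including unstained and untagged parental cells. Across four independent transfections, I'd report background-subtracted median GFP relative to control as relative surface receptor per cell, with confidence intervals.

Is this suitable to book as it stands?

What we want to count is receptor facing the outside of a living cell. The homozygous knock-in puts a tag on every copy under native regulation, and the ectodomain position makes it accessible. Depleting AP-2 should slow internalisation and leave more at the surface, with two siRNAs and the immunoblot supporting that attribution.

The first place we could lose receptor is during lifting. Trypsin might clip it, but EDTA leaves the ectodomain intact. Some trafficking can continue during detachment, although the interval is short and chilling then arrests it. EDTA also binds iron, but changes in receptor synthesis take hours, so a brief lift should matter little.

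Next comes the label. If control cells internalised nanobody faster than depleted cells, uptake and GFP quenching in acidic endosomes could distort the comparison. Staining and transporting cold close that route. A monovalent nanobody should not crosslink receptors, and it recognises the tag, so bound transferrin is unlikely to compete. Saturating reagent accommodates increased receptor, while very tight ALFA binding makes loss through two washes unlikely. Damaged cells could expose their internal pool, but DAPI lets us exclude them.

At the cytometer, unstained and untagged parental cells let us assess autofluorescence and nonspecific sticking, and singlet gating removes clumps. Knockdown might change cell size, which would matter for a claim about receptor density. Here the claim is receptor per cell, and scatter will flag a substantial shift anyway. Likewise, altered synthesis or shedding over 72 hours could contribute to the result, but those would be real changes in surface abundance, and we are not claiming an endocytic rate.

I am fairly confident that the remaining risk of a misleading measurement is low. The receptor stays intact, the label stays outside, and the background-subtracted median matches the quantity being reported. We should book the session and go ahead as planned.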